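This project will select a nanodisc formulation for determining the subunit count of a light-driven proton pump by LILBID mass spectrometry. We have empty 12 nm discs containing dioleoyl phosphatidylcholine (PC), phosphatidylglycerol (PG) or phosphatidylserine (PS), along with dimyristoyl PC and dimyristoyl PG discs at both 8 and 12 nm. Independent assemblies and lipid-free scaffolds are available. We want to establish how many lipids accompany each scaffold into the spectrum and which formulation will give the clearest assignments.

Predictions will be organised by chain type before headgroup. We expect the three dioleoyl samples to be indistinguishable, dimyristoyl PC to remain nearly as high, and dimyristoyl PG to fall to roughly half. The smaller discs should lose a few more lipids. Ranking by gas-phase salt bridges or hydrogen bonds would wrongly put PG and PS above PC. That reasoning may fail because the scaffold chiefly contacts tails, although this mechanism is unproven.

Only preparations that are homogeneous by size exclusion will enter the comparison. Spectra containing scaffold trimers or tetramers will be flagged, since a low count from badly formed discs need not indicate weak binding.

Acquisition will use negative-ion mode, initially with 50 mM ammonium acetate near pH 7. We will step up the laser energy until scaffold monomers show resolved adducts and use that setting throughout.

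The primary outcome will be N = (W − W0) / m. Here W and W0 are the full widths at half maximum of the lipid-bearing monomer and its matching bare scaffold, both on a mass scale, and m is the lipid mass. Because N reflects spread, the mean load will be reported separately as centroid shift divided by m. The two are not expected to agree.

Each estimate will be checked against the visible adduct series. Formulations within two lipids of each other will share a rank unless independent assemblies distinguish them. Our expectations have a narrow evidence base, so our own replicates will supply the uncertainty. We will not attribute effects to chain length or saturation individually, because they change together here.

If it performs as predicted, dimyristoyl PG will go forward in the smallest disc that accommodates the pump. Adoption will require confirming activity in that lipid, since headgroups can affect function and oligomeric state. Conclusions will not be extended to electrospray, positive ions or specific lipid-binding sites on the pump.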